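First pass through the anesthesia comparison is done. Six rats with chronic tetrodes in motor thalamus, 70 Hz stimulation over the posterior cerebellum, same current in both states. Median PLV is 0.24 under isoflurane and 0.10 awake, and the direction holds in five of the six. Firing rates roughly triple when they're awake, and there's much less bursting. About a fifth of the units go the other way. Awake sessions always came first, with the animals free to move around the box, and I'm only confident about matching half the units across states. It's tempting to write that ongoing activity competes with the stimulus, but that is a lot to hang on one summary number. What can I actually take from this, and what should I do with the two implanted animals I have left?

You can say that PLV is lower awake, but not that activity competes. Fewer spikes and more bursting both inflate PLV under isoflurane, and state is confounded with order and movement.

- First, recompute using PPC, excluding pairs within bursts, and summarize by rat, with matched units as a check.
- Inspect phase histograms and compute PPC on doubled phases too. Cerebellar stimulation can produce two opposite peaks that cancel in PLV and PPC. Whether state changes this is uncertain, but it could shift units either way without locking being lost.
- Then compare spikes modulated per cycle, counting both peaks if present. If that holds steady while rate triples, background spikes are diluting an unchanged response.
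- In the last two rats, record awake, isoflurane and recovery continuously, without moving tetrodes. Keep them warm, track movement, and use three currents plus sham, repeating over several days.

Competition predicts weaker absolute modulation during high-rate periods within quiet wakefulness, with stronger current needed to overcome it.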